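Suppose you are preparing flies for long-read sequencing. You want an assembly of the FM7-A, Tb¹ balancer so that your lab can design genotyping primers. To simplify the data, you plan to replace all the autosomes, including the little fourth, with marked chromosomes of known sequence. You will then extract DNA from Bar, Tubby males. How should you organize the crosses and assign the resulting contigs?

The usual approach is to make every autosome homozygous and treat the balancer as one molecule, but the males you want would die. FM7-A is an X;4 translocation. Bar and Tubby mark only the large piece. The rDNA and roughly 25 to 30 X-tip genes are joined to an unmarked fourth, and balancer males cannot live without it.

So draw both pieces in every cross. Call them Ts(1) and Ts(4), and collect males that are Ts(1)/Y; Ts(4)/marked fourth. Do not budget from Mendelian ratios, because separating the pieces affects survival, and they may not segregate independently. Run a small cross, count the sexes separately, and scale up from the lower confidence limit of the usable fraction.

When you assemble, expect two different fourth chromosomes. If a contig joins X-derived sequence to chromosome 4, inspect the reads spanning the join before cutting it as an error. Do not let reference scaffolding force the tip back onto the large piece. The exact breakpoints are uncertain, so let your reads guide you.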